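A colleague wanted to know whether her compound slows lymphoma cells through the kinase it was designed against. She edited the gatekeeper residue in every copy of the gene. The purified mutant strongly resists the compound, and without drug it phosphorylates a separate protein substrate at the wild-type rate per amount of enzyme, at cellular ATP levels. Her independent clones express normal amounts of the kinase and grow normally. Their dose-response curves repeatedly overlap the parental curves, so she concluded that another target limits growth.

Her reading is sound. Missing resistance can mislead when a substitution weakens the kinase, pushing cells to depend on a backup that the compound also inhibits. Here the mutant phosphorylates its substrate at the full rate and is present in normal amounts, so there is no shortfall for a backup to cover. Extra plates with backup-selective and backup-sparing inhibitors are unnecessary. She should report EC50(mutant)/EC50(parental), with a confidence interval from the log ratios of independent experiments, and begin looking for the other target.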